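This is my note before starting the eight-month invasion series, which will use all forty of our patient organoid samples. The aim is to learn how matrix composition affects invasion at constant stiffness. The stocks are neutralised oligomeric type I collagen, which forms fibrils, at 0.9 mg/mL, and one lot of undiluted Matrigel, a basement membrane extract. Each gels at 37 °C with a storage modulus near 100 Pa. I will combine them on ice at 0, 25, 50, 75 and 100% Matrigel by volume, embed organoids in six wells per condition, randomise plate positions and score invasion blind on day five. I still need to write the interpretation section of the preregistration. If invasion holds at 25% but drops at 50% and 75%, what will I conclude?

The tempting reading is that basement membrane suppresses invasion above some threshold, so let's see what else could draw that curve. Plate position and scorer expectation are covered by randomising and blinding. A single Matrigel lot removes batch differences, and patient variation shouldn't create the pattern if every sample meets every condition.

That leaves constant stiffness, which you know only for the two ends. Mixing dilutes each stock with the other, so collagen falls from 0.9 mg/mL to about 0.68, 0.45 and 0.23. Would the two contributions still sum to 100 Pa? They would if modulus were proportional to concentration, but from general knowledge of these gels, it rises roughly as the square or more steeply.

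Taking the square and treating the networks as independent, the half-and-half gel gets 25 Pa from each, making 50 Pa, and its neighbours come to about 60 Pa. It could be worse, because quarter-strength Matrigel barely gels and the most dilute collagen may scarcely form a connected network. Interactions between the components could restore some stiffness, so this is a risk, though I think a substantial dip is more likely than not.

Could softening reduce invasion? Cells need connected fibres to pull on. At 25% Matrigel the collagen may still bear load, whereas at 50% and 75% it may give way, producing exactly your pattern. Low invasion in pure Matrigel wouldn't settle the matter, since that gel has no collagen fibrils to follow. Forty patients would just reproduce the ambiguity precisely.

So before committing any samples, measure the storage modulus of all five mixtures, gelled as you would for the assay. If the middle sags, reformulate from more concentrated stocks until the measured values match within a tolerance you preregister.

Then you can write, “A drop at 50% and 75% will be attributed to matrix composition, including its accompanying fibre architecture, only if measured moduli are equivalent across conditions.” With the present recipe unmeasured, you could conclude that those mixtures support less invasion, but not that they do so independently of stiffness.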